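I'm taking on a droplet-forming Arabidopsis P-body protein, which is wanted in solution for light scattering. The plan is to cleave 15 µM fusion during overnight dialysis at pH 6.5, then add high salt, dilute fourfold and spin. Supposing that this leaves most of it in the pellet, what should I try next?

Before reaching for more salt, I should consider the night spent unprotected. Samples keep converting while they sit, and the original form dwindles. In mouse blood kept on ice, arginine gives way to ornithine, probably through an enzyme, which is why plasma should be separated immediately.

My droplets might be changing too, by tightening their contacts. I could then be calling the protein insoluble after testing only its aged form.

I can't assume this for a plant protein, but yeast Edc3 and Pat1 suggest what to try. They condense below 1 µM and resist salt and glycerol, while arginine dissolves them, taking less at an hour than at a day. I'll cleave fresh aliquots at pH 7.5 and add 0 to 750 mM pH-adjusted arginine within an hour of condensation, with salt alongside and a duplicate series next day. Supernatant gels should separate the effects of additive and age. Whichever early treatment works at the lowest dose stays in all later buffers.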